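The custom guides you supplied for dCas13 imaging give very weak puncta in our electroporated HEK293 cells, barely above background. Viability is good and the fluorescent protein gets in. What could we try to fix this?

My best bet is too much free fluorescent dCas13 relative to the amount bound to your RNA, so I'd first lower the protein and raise the share loaded with guide. Good delivery can still give poor contrast, because every unbound molecule adds background.

These are the causes I'd consider, in order:

- There is excess or unloaded protein. Try your current dose, a third and a tenth. For purified protein, preassemble with a two- to threefold molar excess of guide for 15 minutes at room temperature. For plasmid, use less DNA and examine the dimmer cells.
- The guide is gone before you image. Unmodified guides can degrade within hours, especially while waiting for protein to be expressed. Use a fresh aliquot and image preassembled complexes at about 4, 8 and 24 hours. With plasmid, deliver the guide a day later. If the signal fades early, try guides with 2'-O-methyl phosphorothioate protection on the free spacer end (5' for PspCas13b, 3' for RfxCas13d).
- The target offers too few binding sites. One guide on a nonrepetitive transcript rarely gives a visible spot. Target a repeat, or pool eight or more guides against accessible regions.
- The guide and protein are poorly matched. Check that the scaffold and its orientation suit your Cas13 ortholog and that the spacer is antisense to the RNA. dPspCas13b is a well-established choice for imaging, but a dye on its guide's 3' direct repeat can prevent labeling, probably by disturbing recognition. Other repeat modifications may be harmless, so if your order lists any, compare with a guide modified only at the spacer end.

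The quickest way to separate these is to run a published NEAT1 guide for your ortholog beside your guides and a nontargeting control, at all three doses. If lower doses sharpen the puncta, it was background. If only NEAT1 works, suspect your target or guides. If nothing works, look at loading, protein quality and optics. Use #1.5 glass, a high numerical aperture lens and phenol red-free medium, and don't count nucleolar signal as puncta.

Should your target stay faint, check its abundance by smFISH and the guides on a denaturing gel, and send us the results with the lot number. For a scarce, nonrepetitive RNA, MS2 tagging is the more dependable fallback.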